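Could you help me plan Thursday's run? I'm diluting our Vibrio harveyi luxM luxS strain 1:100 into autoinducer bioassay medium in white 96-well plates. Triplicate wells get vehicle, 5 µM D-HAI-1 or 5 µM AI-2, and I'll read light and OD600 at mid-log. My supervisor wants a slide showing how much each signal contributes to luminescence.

That slide could wrongly say HAI-1 contributes nothing. Alone, it will probably sit about three orders of magnitude below AI-2, because receptors lacking their signals keep repressing light through the shared relay.

Add wells with 0.1 µM of each signal, separately and together. Compare blank-corrected light per OD, expecting the pair to give about twice as much as AI-2 alone.

Reports are mixed, so verify both ratios in your strain. Reread at 14–16 hours, but label that panel separately, since strong HAI-1 induction then may include the cells' own accumulated CAI-1.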